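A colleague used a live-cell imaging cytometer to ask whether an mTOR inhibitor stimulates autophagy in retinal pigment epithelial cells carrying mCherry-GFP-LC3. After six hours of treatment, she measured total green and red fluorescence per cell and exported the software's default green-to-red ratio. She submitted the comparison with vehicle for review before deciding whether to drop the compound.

That ratio could conceal induction, because mCherry degradation can nearly match GFP quenching by six hours. She should repeat the experiment alongside identically treated cells expressing mCherry-GFP without LC3. For each background-subtracted colour, she should calculate R = (treated/vehicle in LC3 cells) / (treated/vehicle in control cells). Autolysosome formation is then 1 − R(GFP), and degradation is 1 − R(mCherry). If both exceed vehicle variation, complete flux is supported. Early red loss is not seen in every laboratory, so she should check for it with a time course, with and without bafilomycin A1.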